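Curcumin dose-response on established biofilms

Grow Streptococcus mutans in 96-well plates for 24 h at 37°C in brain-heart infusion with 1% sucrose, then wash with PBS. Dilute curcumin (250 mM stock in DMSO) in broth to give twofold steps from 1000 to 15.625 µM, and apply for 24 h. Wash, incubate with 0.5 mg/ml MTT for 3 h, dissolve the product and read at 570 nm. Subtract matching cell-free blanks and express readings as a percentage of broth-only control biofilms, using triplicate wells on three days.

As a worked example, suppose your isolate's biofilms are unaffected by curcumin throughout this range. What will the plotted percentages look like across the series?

The percentages will lie close to 100% at all seven concentrations, giving an essentially flat line from 15.625 to 1000 µM. Expect scatter, perhaps roughly 10–20%, from differences in biofilm growth and losses during washing. There will be no consistent downward trend and no IC50 to fit.

MTT is reduced to purple formazan by metabolically active cells. If curcumin changes neither the number of cells nor their activity, treated and control biofilms will make the same amount, and their blank-corrected readings will match.

The broth-only control does differ from the treated wells in lacking DMSO, so it is worth working out how much solvent is present. Diluting a 250 mM stock to 1000 µM is a 250-fold dilution, which gives 0.4% DMSO in the top wells. This halves at each step, reaching about 0.006% at the bottom. Suppressing an established S. mutans biofilm would be expected to take several percent or more, so the solvent is too dilute to bend the curve.

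Curcumin's colour should also have little effect on the reading. The upper concentrations exceed its solubility in broth and may leave the biofilms yellow after washing, but it absorbs mainly near 425 nm and very little at 570 nm once dissolved in the usual DMSO or acidified isopropanol. Most of the compound is removed before MTT is added, and the matching blanks account for residue on the plastic. Any remaining contribution should be small beside the formazan made by a mature biofilm in three hours.

Average the triplicates for each day, then plot the mean and spread of the three daily values against concentration on a logarithmic axis. Report the result as no detectable change in biofilm metabolic activity after 24 hours at nominal curcumin concentrations up to 1000 µM.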